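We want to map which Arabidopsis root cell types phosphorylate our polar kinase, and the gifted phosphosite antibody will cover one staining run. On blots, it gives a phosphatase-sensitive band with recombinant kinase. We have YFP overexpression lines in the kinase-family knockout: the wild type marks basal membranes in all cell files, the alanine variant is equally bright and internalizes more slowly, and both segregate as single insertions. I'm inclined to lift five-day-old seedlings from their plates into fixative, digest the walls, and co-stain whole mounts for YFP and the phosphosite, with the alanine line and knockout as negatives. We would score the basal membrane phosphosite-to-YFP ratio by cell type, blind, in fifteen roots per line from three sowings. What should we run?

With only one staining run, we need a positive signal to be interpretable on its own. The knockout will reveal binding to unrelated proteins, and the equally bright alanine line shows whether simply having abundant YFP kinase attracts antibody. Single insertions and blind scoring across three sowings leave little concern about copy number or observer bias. The alanine line also tells us something about where to look. If losing the site slows internalization, where should the phosphorylated form be? Phosphorylation may send the kinase off the membrane, in which case the bright basal YFP would be mostly unmodified protein and the epitope a brief, scattered internal pool. This is only an inference, but it means a working antibody could leave every membrane blank and use up our one run. The recombinant band offers no assurance about how much phosphorylated kinase a root holds.

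We should give that pool a chance to build up. Brefeldin A traps recycling proteins inside cells, and live YFP imaging can confirm that it traps ours without spending antibody. We should then stain all three lines together, half the roots after thirty minutes in 10 µM brefeldin A and half after vehicle. Scoring internal compartments separately from basal membranes, we will map cell types where treated wild type exceeds the treated negatives, noting that treatment may influence phosphorylation and that blanks remain inconclusive.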